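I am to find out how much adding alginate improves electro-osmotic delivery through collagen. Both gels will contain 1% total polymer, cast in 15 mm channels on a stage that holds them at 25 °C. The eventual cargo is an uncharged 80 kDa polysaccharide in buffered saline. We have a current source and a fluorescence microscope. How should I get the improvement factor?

Joule heating is the obvious worry, but the stage takes care of temperature.

What needs thought is that whatever I image will stand in for the cargo in two different materials. A stand-in's error divides out only if both materials impose it equally, and equal polymer content doesn't ensure equal pores. If plain collagen holds back big molecules more than the blend does, a handy small dye would make me undersell alginate.

For collagen that's only a suspicion. But neutral tracer mobility can depend on size even in 2% gels: going from 3 to 70 kDa can halve it in crosslinked gelatin, yet raise it by half in gelatin-polyacrylate. Labs' results are mixed, so I need to check.

I'll run 3, 10 and 70 kDa neutral dextrans in our saline, with three channels per gel and size. I'll subtract field-off front speed from field-on speed and divide by each gel's own field, obtained from its resistance. Then I'll calculate a ratio for each size, and quote the 70 kDa one for our cargo.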